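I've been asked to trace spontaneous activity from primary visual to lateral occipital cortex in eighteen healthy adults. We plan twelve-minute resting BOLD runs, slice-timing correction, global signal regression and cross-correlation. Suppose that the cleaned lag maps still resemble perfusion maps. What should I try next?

Slice order is the obvious suspect, but we will already have corrected for it. What bothers me is that I'm timing events through responders that may differ in speed. A sluggish responder delays whatever drives it, so removing one input leaves the others just as late.

Here the responders are local vessels. I could try regressing out a separately shifted global signal at each voxel, but network signals would still carry similar delays, and I might mistake the remainder for neural propagation.

Cortical lags of about a second most likely reflect local hemodynamic response timing more than blood arrival, and a simultaneous trigger can produce them. Labs' results are mixed, so my next move is a check. I'll add a wide-field reversing checkerboard, 6 seconds on and 24 off, and map lags against the activated region's mean. Then I'll correlate that map with the resting one, computed against the gray matter mean before regression. If they agree across participants, the pattern needs no traveling trigger, and I'll correct with that resting map before looking for propagation.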